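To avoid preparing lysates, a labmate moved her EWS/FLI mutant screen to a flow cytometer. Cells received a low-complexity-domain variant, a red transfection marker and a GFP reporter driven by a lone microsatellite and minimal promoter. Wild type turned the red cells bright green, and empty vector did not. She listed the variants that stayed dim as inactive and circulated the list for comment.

That list could label partly functional proteins as dead. Whatever the detector, a lone repeat lacks the native surroundings in which a weakened mutant may perform like wild type. She should rerun all variants with a second GFP reporter carrying the same repeat within its native promoter, scoring each reporter separately against wild type, empty vector and an EWS-domain deletion at comparable expression. Variants working on just one are context-dependent. The precedent is slender, and native promoters can overstate function, so she should check endogenous targets by depletion and rescue, including for apparent negatives.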